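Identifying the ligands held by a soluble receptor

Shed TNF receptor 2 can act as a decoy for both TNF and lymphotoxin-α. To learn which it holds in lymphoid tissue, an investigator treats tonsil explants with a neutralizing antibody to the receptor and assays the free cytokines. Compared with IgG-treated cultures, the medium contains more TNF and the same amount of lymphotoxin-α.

The unchanged value cannot yet be interpreted, because an antibody may free one ligand and leave another in place despite overlapping binding sites. Test release for each cytokine individually. Bind it to immobilized receptor first, then add antibody or isotype control with the cytokine concentration unchanged. Wash and measure what remains. Using background-corrected readings, the fraction released is 1 − (antibody signal / isotype signal). If lymphotoxin-α is released, its steady level suggests a small reservoir or rapid removal. If it is not, a large reservoir remains possible, and the complexes should be measured directly.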